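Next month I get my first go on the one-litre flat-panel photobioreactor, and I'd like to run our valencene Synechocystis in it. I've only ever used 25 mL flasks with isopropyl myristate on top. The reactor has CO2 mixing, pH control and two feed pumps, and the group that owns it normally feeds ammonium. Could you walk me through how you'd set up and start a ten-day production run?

I'd run it as a nitrate batch culture with CO2-controlled pH and your usual overlay. Ammonium adds acidification and ammonia toxicity, so save it for a later comparison.

Beforehand, ask the owners whether isopropyl myristate can touch the panel, seals and probes, since it can damage polycarbonate and acrylic and swell silicone. Then run medium and overlay for a day at your intended gas flow to check for emulsions and leaks.

- About a week ahead, start 200 mL of preculture with your usual antibiotic, and confirm that it produces valencene.
- Calibrate the pH probe, sterilise the reactor and fill with BG-11, leaving room for overlay and foam. Double-strength medium helps if you expect dense growth.
- Set 30°C and about 0.1 to 0.2 L/min of air with 1% CO2. Add 10 mM bicarbonate and let CO2 dosing hold pH 7.5 to 8.
- Inoculate to OD730 0.2 to 0.3 at about 50 µmol photons/m²/s, because dilute cultures bleach easily. Raise this to 100 to 150 around OD 1, then towards 300 as it thickens.
- Add 5 to 10% sterile overlay after a day or so, and induce as usual if your promoter needs it.
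- Use one pump for sterile water to replace evaporation. Keep the other for nitrate and phosphate, adding one BG-11 equivalent around day four or five if they are running down.

Measure OD daily and valencene every two days, recording both phase volumes. Run your usual flasks from the same starter, so you can distinguish a strain problem from a reactor problem. Early bleaching usually means too much light, while later yellowing suggests nitrogen depletion.

If the overlay emulsifies, reduce the gas flow and spin samples before analysis. If the materials are incompatible, circulate culture through an external glass bottle holding the solvent.

Fit a cooled condenser and catch bottle before the exhaust filter, since a wet filter can block and pressurise the panel.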